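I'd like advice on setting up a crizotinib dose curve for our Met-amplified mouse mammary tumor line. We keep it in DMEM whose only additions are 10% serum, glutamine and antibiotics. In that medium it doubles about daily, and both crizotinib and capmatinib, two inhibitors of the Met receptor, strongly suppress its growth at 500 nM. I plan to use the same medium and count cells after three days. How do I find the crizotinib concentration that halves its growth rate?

Your usual medium is the right one for this curve.

Medium becomes a problem when Met-amplified cells still need the receptor's ligand, hepatocyte growth factor (HGF). One line from a recurrent mouse mammary tumor does, and it stalls without HGF, leaving little growth for an inhibitor to suppress. Results on this differ between labs, so an uncharacterized line should be compared with and without the ligand. Yours already doubles daily and responds to Met inhibitors with no HGF added, which answers that question. Go ahead with a standard assay.

1. Seed at least three wells per condition, sparsely enough that an eightfold increase will not crowd them. Include extra wells for a starting count.

2. Let the cells attach overnight, then count the extra wells at the time of dosing. You need this number to turn final counts into growth rates.

3. Prepare eight concentrations of crizotinib in threefold steps down from 1 µM. This spans the dose you know to be active and reaches below 1 nM.

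4. Add the dilutions to the cells, and give the controls solvent alone. Keep the DMSO concentration identical in every well, at 0.1% or less.

5. Count after three days, and calculate each well's doublings as log2(final count/starting count).

6. Divide each value by the mean doublings of the solvent controls. A ratio of one means unaffected growth, zero means no net growth, and a negative value means net cell loss.

7. Plot that ratio against the logarithm of concentration, fit a sigmoid curve, and read off where it crosses 0.5. Use doublings for this, because halving the final cell number is different from halving the growth rate.

Run the curve on three separate days in your present medium, and report the geometric mean of the three concentrations with their range.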